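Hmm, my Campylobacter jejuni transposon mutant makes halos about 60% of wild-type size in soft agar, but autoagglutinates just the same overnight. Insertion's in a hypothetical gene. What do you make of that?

My best guess is that it still makes flagella but swims, steers or grows less well. Autoagglutination in C. jejuni depends largely on having glycosylated filaments, while halo size also depends on motor function, chemotaxis and growth, so your results are quite compatible. Even paralysed flagella can support agglutination.

I wouldn't call the agglutination normal just yet, though. A mutant with fewer flagella can settle like wild type in PBS or plain broth, and late readings let it catch up. Start both strains at OD600 1.0 in PBS and in Mueller-Hinton broth with 0.002% Tween-20, which can expose a partial defect, possibly by weakening adhesion. Read separate, undisturbed tubes at 1, 2, 4, 6 and 24 hours at room temperature, with a nonflagellate control if you have one. The 24 hour reading is the main one in Tween, as the gap can close by 48. This may not work for every mutant, so look at the flagella directly even if the strains still match.

The quickest way to sort out the halo is a wet mount of fresh culture alongside a growth curve in the same medium as your soft agar. Normal swimming with slow growth suggests a fitness defect. Fast swimming with unusually few or frequent reversals suggests chemotaxis. Slow swimming points to the motor, energy supply or filament, and a flagellar stain or electron microscopy, counting flagella per cell, would help separate those. Look at cell shape too, since straight mutants make smaller halos. A mixture of vigorous and motionless cells suggests phase variation.

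That last possibility matters because C. jejuni readily acquires motility changes unrelated to the insertion. Before investing in the gene, move the insertion into a fresh, motile parent by natural transformation and test three or so independent transformants. Use matched inocula in 0.4% Mueller-Hinton agar, with wild type on every plate. If the defect doesn't follow the marker, sequence the original mutant and its parent, paying attention to homopolymer tracts.

If it does follow, check the neighbouring genes and cassette orientation, since the insertion could be affecting a downstream flagellar or chemotaxis gene. Restoring the halo with an intact copy elsewhere on the chromosome would be good evidence that your hypothetical is responsible, and a domain or predicted structure search may then suggest what it does.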